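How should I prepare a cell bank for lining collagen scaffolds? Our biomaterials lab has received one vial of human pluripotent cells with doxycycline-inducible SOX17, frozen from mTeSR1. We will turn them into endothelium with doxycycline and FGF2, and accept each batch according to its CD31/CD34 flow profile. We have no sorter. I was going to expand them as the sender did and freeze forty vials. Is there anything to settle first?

**Best answer:** Settle the growth medium before you fill the freezer. Copying the sender seems safe, but the medium used before induction influences how completely cells convert. Stocks from albumin-containing mTeSR1 may leave a third or more of the cells outside your gate, while E8-adapted stocks may leave only about a tenth.

Thaw with Y-27632 overnight and allow recovery in mTeSR1. Then switch to albumin-free E8 for three or so passages, retaining a dish in the original medium. Support for the switch comes from a single line and its cause is unknown, so give both cultures the same trial conversion.

Use Advanced DMEM/F12, GlutaMAX, ascorbic acid and 500 ng/mL or more of doxycycline for at least four to five days. Reseed more sparsely on day 2, and supply 25–50 ng/mL FGF2 thereafter. Compare double-positive fractions day for day across days 5–8, and freeze your forty vials from the undifferentiated E8 stock if the benefit holds.

Test the scaffolds separately, since marker purity does not prove that cells form perfusable vessels.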